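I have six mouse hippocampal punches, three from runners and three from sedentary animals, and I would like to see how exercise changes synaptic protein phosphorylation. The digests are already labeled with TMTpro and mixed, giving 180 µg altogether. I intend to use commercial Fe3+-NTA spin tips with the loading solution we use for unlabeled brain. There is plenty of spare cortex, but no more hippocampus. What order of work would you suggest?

Freeze the hippocampal pool and rehearse with labeled cortex. Tagged phosphopeptides can fail to stay on Fe3+-NTA or TiO2 under conditions that capture untagged ones, so an unlabeled rehearsal could falsely reassure you.

1. Label cortex digest with TMTpro, desalt it and divide it equally.
2. Load one portion as usual. For the other, equilibrate and load in acetonitrile-free 0.5% acetic acid at roughly pH 3, which is the condition I expect you to adopt.
3. Wash with 1% trifluoroacetic acid in 80% acetonitrile, followed by 0.5% acetic acid. Elute with 200 mM ammonium dihydrogen phosphate and desalt.
4. Dry and desalt each portion's unbound material and washes, then enrich them again with the weak acid.
5. Calculate E/(E+F) from each peptide's areas in the initial eluate, E, and the repeat eluate, F. Treat this as a ceiling on recovery. Also compare phosphopeptide counts, specificity and shared precursor areas.

Commit the punches to whichever buffer performs better. The mild recipe rests on human digests, six-plex reagents and homemade tips, so your tissue, tag and resin all need this check.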